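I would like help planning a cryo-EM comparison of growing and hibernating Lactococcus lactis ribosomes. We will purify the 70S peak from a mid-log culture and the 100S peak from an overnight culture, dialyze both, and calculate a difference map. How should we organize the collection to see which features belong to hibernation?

Establish your baseline first. In one strain of this species, which makes long-form hibernation promoting factor (HPF), dialyzed mid-log 70S material shows plentiful 100S dimers on grids. Averaging those into your growing-cell map could weaken the differences you want.

On a test grid, tally several hundred well-spread ribosomes, accepting as dimers only 30S-linked pairs supported by 2D classes. A low background just needs reporting. If dimers are frequent, they can join your hibernating dataset, provided both sources mix during joint classification. In that case, try ribosomes from an HPF-deficient strain for the baseline.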